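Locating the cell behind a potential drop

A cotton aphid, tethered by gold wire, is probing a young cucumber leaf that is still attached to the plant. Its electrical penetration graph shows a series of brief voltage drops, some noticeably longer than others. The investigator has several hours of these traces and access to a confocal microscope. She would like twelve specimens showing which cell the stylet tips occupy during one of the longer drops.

A waveform can be assigned to a cell only if the stylets stay where they were when it was recorded. Liquid nitrogen poured directly on an aphid promises the fastest freeze, but tends to sweep the insect away and extract its stylets. The leaf should therefore serve as a shield.

Mount the leaf and wire contact on one rotatable holder. Once the aphid grips the underside, turn it to hang below. When the chosen drop appears, pour nitrogen on the upper face with the recording running, and immediately add powdered dry ice. Sever the leaf into 95% ethanol at −78.5 °C. Allow at least two days there and one at −20 °C, then warm it slowly. Locate the stylets, dissect from above to the phloem, stain and image.

Only a third to a half of attempts retain stylets, so twelve specimens require at least 24 to 36 freezes, plus spares for dissection. The benefit of shielding is unmeasured and rests on experience with small aphids on thin melon leaves. Check the yield with a pilot.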